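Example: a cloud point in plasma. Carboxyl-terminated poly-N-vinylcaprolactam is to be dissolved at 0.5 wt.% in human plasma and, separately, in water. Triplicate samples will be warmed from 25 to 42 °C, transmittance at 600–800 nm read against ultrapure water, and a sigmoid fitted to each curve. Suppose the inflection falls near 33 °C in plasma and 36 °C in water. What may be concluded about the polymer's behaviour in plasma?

The transmittance falls when the chains dehydrate and gather into particles large enough to scatter light, so the first question is whether plasma could produce or displace that fall by itself. Against a water blank, plasma will start at a lower transmittance because of its proteins and lipoproteins. However, it absorbs little at 600–800 nm, and a steady background changes the curve's height without moving its inflection, provided the fitted plateaus are free. To mislead you, the background would have to change sharply near 33 °C. The major plasma proteins denature well above 42 °C, so that is unlikely in clear, anticoagulated plasma.

A turbidity inflection also depends somewhat on heating rate and particle growth. With the same concentration, cuvette and warming schedule, thermal lag should largely cancel, and differences in aggregation are part of the behaviour you are measuring. The shift is also physically reasonable: physiological salt competes for hydration water and can lower such cloud points by roughly a degree or a few, while proteins and end-group ionisation may contribute further changes.

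You can conclude that the polymer remains thermoresponsive in plasma and, at 0.5 wt.%, clouds about 3 °C lower than in water. At 37 °C it would therefore be past its transition midpoint and substantially aggregated, so the water value overstates the temperature needed in plasma. The comparison does not identify which plasma components cause the shift, and the 33 °C value applies to this concentration, since substantial dilution would probably raise it.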